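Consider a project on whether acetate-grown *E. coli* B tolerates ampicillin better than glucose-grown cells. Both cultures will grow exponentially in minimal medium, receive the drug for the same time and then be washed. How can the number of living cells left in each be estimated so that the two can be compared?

A colony appears only when a cell survives treatment and then recovers on agar. Expected counts therefore equal survivors multiplied by a recovery probability, r, and:

Observed survival ratio = true ratio × (r₁/r₂).

For one uropathogenic strain after ampicillin in M9-glucose, r on LB is around 1/50 relative to imaging. With 80 g/L α-methylglucoside it is near one, so apparent protection is multiplied about 50-fold. Liquid M9 recovery matches imaging in that strain's plain M9-glucose cultures. Strain B could differ, so compare both routes.

In liquid, a well receiving volume v of the original sample, with c recoverable cells per mL, stays clear with Poisson probability exp(−cv). Hence c = −ln(fraction clear)/v. The value that best fits all dilutions is the most probable number.

To obtain it, make three dilution series, moving 50 µL into 450 µL of drug-free treatment medium. Prevent drying and wait several hours plus roughly 28 doublings. Divide treated by pretreatment estimates. Use these liquid counts for acetate and glucose alike, unless plates match both within the method's roughly fivefold error.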